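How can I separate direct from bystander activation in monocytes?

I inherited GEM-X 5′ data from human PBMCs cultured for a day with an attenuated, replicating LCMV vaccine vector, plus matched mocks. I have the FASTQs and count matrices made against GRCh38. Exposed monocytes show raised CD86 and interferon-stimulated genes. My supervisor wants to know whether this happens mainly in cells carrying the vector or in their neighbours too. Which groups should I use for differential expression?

Your GRCh38 reference contains no vector genes, so the labels you need are probably sitting among the unmapped reads. LCMV RNAs lack poly(A) tails, yet ordinary oligo-dT captures them, often in around a third of monocytes. You shouldn't need new libraries with custom primers.

Add NP, GP, L, Z and transgene coding sequences as annotated genes and realign everything. Label cells with any vector count positive, raising that cutoff if exposed lymphocytes or empty droplets show appreciable background. Then compare positive, exposed negative and mock monocytes, remembering that apparent bystanders may include missed infections.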